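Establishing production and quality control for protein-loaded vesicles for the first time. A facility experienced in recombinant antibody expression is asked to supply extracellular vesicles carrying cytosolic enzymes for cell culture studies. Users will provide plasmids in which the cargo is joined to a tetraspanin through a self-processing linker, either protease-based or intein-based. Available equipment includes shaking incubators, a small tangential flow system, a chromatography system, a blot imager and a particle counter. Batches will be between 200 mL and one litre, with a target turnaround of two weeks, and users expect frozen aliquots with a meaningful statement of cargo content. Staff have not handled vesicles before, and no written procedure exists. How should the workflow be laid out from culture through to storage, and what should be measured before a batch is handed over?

Adapt your antibody workflow, using suspension HEK293 cells in defined medium, tangential flow and size exclusion. Allow one week for production and one for testing, and rehearse at 200 mL.

Transfect as usual and harvest at 48 to 72 hours, ideally above 90% viability, since dying cells shed contaminating particles. For NS3 protease linkers, omit inhibitor by default. Cleavage appears slow enough to allow loading, while cargo loaded with the drug can stay tethered after washing. Constructs may differ, so pilot each with and without it. Inteins generally cleave unaided. Ask users about a fusogen such as VSV-G, because cytosolic delivery is usually poor without one, and check biosafety approval.

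Clarify at 300 g and 2,000 g, then filter at 0.45 µm. Concentrate at low shear on a 300 kDa membrane, diafilter with five to ten volumes and polish by size exclusion, or Capto Core 700 for larger volumes. Expect little further cleavage after isolation, so skip a release incubation unless a pilot blot shows a gain after 24 hours at 37°C. Filter at 0.22 µm, reserve albumin-free test samples, and freeze single-use aliquots at −80°C in PBS with 25 mM HEPES, 25 mM trehalose and 0.2% albumin.

On thawed material, measure particle count, size, protein, CD81, syntenin, calnexin, endotoxin and sterility, and test cultures for mycoplasma. Blot cargo against a purified standard after no treatment, proteinase K, and proteinase K plus detergent. Report protected, released enzyme per mL and per particle, percentage cleaved and, where possible, activity. Total cargo alone also counts tethered and external enzyme. Supply matched cargo-free vesicles as a control.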